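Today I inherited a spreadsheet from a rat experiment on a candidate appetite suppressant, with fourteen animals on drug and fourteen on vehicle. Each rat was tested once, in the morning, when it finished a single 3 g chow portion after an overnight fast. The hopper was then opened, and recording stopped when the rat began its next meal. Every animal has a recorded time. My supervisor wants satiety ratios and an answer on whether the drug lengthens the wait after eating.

Before dividing minutes by grams, I should ask whether the grams describe what each rat had inside it. That fails in continuous feeding records, where meals land on leftovers from earlier ones. Variable meal sizes cause further trouble, since baseline waiting gets divided by different amounts. With such records I would reconstruct fullness with an emptying model and regress intervals on it.

Here, though, every rat ate the same 3 g after a fast and supplied one interval. There is essentially nothing to carry forward, and the denominator never changes. Modelled fullness would be the same for everyone, leaving no slope to fit. The ratio is simply the waiting time rescaled, so it gives a fair comparison.

I will divide each interval by 3 g, plot the values, and compare groups with Welch's t-test, taking logs if they are strongly skewed. I will report the difference with its confidence interval and give the waits in minutes too. The conclusion will concern the delay after this particular portion in fasted rats, which is what was tested.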